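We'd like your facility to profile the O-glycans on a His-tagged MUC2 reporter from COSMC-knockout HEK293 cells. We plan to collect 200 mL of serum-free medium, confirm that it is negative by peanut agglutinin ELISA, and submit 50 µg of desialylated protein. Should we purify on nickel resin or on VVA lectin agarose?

One of those routes selects for the expected product of a blocked pathway. Blocks often let something through when the underlying machinery survives. Even without its inducer, an auxin-synthesis transgene can be active enough to push plant cells towards callus growth.

Your cells have lost a chaperone while keeping the synthase C1GALT1, which may retain slight activity. VVA selects Tn, so it could leave core 1 behind and make your reporter seem too homogeneous.

Use nickel. COSMC knockouts can retain minor core 1 that MS detects after a negative ELISA, though labs report mixed results and your sample needs checking. On the submission form, request Hex1HexNAc1 (+365.1322 Da) alongside HexNAc (+203.0794 Da), with hits checked for m/z 366.140. If later work demands no core 1, switch to a C1GALT1 knockout and have us verify its product.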